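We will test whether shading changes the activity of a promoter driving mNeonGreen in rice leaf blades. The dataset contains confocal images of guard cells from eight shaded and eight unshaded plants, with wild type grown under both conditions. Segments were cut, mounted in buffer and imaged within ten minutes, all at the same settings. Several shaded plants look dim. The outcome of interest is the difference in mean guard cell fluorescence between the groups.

We will analyse the intensities as recorded. Preparation can make rice blades falsely dim when they are fixed and then cleared in ClearSee, with the loss depending on the protein and the fixation. That would matter for mNeonGreen, which is poorly preserved even by overnight fixation. Our segments went directly from plant to buffer to microscope, so this loss cannot have occurred. Guard cells also lie at the surface and need no scraping or clearing to be seen.

An analyst blinded to treatment will outline guard cells by their shape, so that faint cells are included. Fields will be excluded only for damage, poor focus or detector saturation. We will subtract the mean wild-type guard cell intensity for the corresponding light condition, then average the corrected values within each plant.

The plant will be the unit of replication. We will compare the groups using Welch's t-test and report the difference in means with its 95% confidence interval. The dim plants will stay in the analysis, and a lower shaded mean will be read as reduced reporter signal in living guard cells.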